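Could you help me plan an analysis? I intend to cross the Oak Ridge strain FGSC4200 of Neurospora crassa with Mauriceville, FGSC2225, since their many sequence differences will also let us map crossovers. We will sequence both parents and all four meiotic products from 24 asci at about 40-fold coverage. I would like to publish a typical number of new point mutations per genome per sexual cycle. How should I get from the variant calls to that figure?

Calculate a rate for each parent. The Mauriceville genome undergoes very little repeat-induced point mutation (RIP), even with a proficient partner. Expect it to gain about 5 point mutations per cycle, against a proficient average of about 135. Averaging your parents would give roughly half the Oak Ridge rate.

1. Remove variants already present in either parent, and count each new mutation once per ascus.
2. Use the flanking markers from your crossover map to assign each mutation to its parental genome.
3. In each genome, look for clustered C-to-T or G-to-A changes in duplicated sequence. Check that those regions are well covered, since repeats that map poorly can hide mutations.
4. Divide each parent's total by 24.

Proficient strains vary widely, so judge deficiency by a near absence of those clustered changes across your asci, and never by unequal totals alone. If Mauriceville shows that near absence, as expected, report it separately and leave it out of the typical rate. Publish the Oak Ridge genome's own mutations per ascus, without halving them.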